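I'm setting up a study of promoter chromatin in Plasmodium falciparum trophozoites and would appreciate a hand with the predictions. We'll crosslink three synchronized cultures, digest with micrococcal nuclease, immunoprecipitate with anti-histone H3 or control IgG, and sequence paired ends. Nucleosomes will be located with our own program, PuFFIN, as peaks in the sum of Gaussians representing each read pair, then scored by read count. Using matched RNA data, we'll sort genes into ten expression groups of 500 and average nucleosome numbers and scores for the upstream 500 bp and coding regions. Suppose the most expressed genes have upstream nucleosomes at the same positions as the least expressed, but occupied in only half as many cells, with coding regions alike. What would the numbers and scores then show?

Let's draw one upstream nucleosome as a pile of Gaussians. If half as many cells carry it, we collect about half as many fragments, so the peak halves in height but stays in place.

Could our caller turn that into fewer nucleosomes? Scaling a curve preserves its maxima, so peaks would disappear mainly when reads became very sparse or fell below a cutoff. Going from roughly 40 pairs to 20 still leaves a clear peak, and we should lose only marginal ones. The program also never sees expression, so it has little opportunity to invent a trend.

We might also lose AT-rich upstream DNA during digestion and library preparation. That affects comparisons with coding regions, but it should largely cancel between promoter groups of broadly similar composition.

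So we expect about the same number of upstream nucleosomes in the highest and lowest expression groups, with scores about half as large in the highest. Any fall in number should be slight at ordinary depth. Coding regions should show similar scores and similar numbers per kilobase. The occupancy difference will appear in the upstream scores.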